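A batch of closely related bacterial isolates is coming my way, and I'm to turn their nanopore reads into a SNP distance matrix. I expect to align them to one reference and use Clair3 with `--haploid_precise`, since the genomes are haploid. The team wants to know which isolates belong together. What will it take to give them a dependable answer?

A rushed matrix could show different isolates as identical. With R10.4.1 reads from *Klebsiella pneumoniae* ST323, that setting silently loses some well-supported SNPs that Clair3 deems heterozygous. I can't presume my lineage escapes.

Before filling blanks with reference bases, I'll run BCFtools. I'll also rerun a few samples without the setting and inspect strand counts, depth and mapping quality at heterozygous sites that BCFtools accepts.

Mapping stays my default, though assemblies sometimes do better. I'll validate both against Illumina for this organism and revisit borderline groups using polished assemblies.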